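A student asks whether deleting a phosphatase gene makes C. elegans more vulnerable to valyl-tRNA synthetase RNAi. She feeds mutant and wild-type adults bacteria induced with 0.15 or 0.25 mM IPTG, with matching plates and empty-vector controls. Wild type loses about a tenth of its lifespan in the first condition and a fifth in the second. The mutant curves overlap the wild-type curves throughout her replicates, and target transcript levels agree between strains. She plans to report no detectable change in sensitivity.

Question 1: When can overlapping curves conceal a sensitive mutant?

Answer: This happens when an essential gene is silenced so severely that both strains die early, whatever protection they have. Induction then needs weakening.

Question 2: Does that apply here?

Answer: No. Wild type loses only a tenth to a fifth of its lifespan, so the stress works and leaves room for a mutant to fare worse.

Question 3: How should she proceed?

Answer: She should run the usual log-rank tests, compare fractional lifespan losses with confidence intervals, and report as planned if these agree with the curves.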